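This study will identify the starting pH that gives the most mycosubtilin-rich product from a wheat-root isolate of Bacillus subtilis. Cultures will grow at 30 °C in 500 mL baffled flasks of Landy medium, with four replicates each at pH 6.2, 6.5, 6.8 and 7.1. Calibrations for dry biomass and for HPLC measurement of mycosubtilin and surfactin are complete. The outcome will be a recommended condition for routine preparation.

The primary comparison will include only cultures buffered with 100 mM MOPS alone, with unbuffered cultures as a reference. Although its pKa suits the lower settings, 100 mM MES can diminish mycosubtilin around sixfold, which would be misread as a pH effect. The modest additional drift with MOPS is accepted, and measured pH curves will accompany every comparison.

Both titers, biomass and pH will be recorded on a 12-hour schedule for a minimum of 72 hours, extended while either titer increases. A fixed 48-hour endpoint could overstate the mycosubtilin share of a later harvest, because surfactin can accumulate late as mycosubtilin declines.

Each pairing of pH and harvest time will be assessed on titer, product ratio and specific productivity. The last is the change in titer divided by mean dry biomass concentration and elapsed hours. The flask will be the unit of replication.

Because support for MES inhibition is limited, separate MES flasks at pH 6.5 will check this isolate. Any difference will be followed up under automatic pH control, with and without MES, to distinguish inhibition from drift.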